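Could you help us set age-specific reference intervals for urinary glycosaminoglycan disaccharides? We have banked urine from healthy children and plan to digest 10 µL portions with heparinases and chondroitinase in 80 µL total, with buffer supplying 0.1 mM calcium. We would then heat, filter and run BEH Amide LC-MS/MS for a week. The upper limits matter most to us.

Free calcium survives heating and ultrafiltration, and digests containing it reportedly erode BEH Amide resolution. Overlapping isomers could then raise your upper limits.

Protect the column by adding 4.2 µL of 50 mM EDTA after digestion, before heating, giving 2.5 mM. Your calcium totals 0.1 mM plus one eighth of the urine concentration; keep EDTA above that and magnesium combined. Use regenerated cellulose filters, as polyethersulfone and polypropylene can release polymers.

Support for this precaution is slim, so validate it in urine and verify steady isomer resolution in a repeated pool before calculating percentiles.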